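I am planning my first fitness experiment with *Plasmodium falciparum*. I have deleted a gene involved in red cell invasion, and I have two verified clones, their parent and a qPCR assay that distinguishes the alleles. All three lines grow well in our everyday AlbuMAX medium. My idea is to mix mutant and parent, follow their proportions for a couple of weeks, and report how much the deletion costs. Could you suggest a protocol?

Most people would run this in their everyday medium alone, but that can conceal a large defect. A ligand mutant that nearly holds its own in AlbuMAX may almost disappear from serum culture over the same fortnight. Make the comparison between supplements part of the first experiment.

1. Make one batch of RPMI 1640 with HEPES, glutamine and hypoxanthine. Complete one portion with 0.5% AlbuMAX II and another with 10% non-immune, blood-group-compatible human serum. If possible, blend them 50:50 for a third arm.
2. Reserve enough of each supplement lot for the whole run, and record whether the serum was heat-inactivated. Give all arms the same erythrocytes and handling.
3. Culture every line on its own in each medium for two cycles. This limits temporary effects of the change.
4. Combine synchronized mutant and parent rings 1:1 in replicate wells, starting all media together. Use 5 mL at 5% hematocrit and 1% parasitemia, feed daily, and dilute regularly to 1%.
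5. Take samples at mixing and every cycle for seven or eight cycles. A weak competitor can be nearly gone by the fifth.
6. Calibrate your qPCR on known DNA mixtures, measure the mutant fraction p, and discard readings outside the quantifiable range.
7. For each well, regress ln[p/(1−p)] on the number of 48-hour cycles. Reverse the sign of the slope to obtain the cost s. Report it separately by medium, and test the cycle-by-medium interaction.
8. Include your second clone in both media, and repeat with a different serum pool and erythrocyte donor.

An intermediate cost in the blend would support a supplement effect, while close agreement would justify AlbuMAX for follow-up work. Do not assume that serum will be harsher for your gene. The evidence is limited, the mechanism is unknown, and selection can also be stronger in AlbuMAX. Even a null result will apply only to the media you tested.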